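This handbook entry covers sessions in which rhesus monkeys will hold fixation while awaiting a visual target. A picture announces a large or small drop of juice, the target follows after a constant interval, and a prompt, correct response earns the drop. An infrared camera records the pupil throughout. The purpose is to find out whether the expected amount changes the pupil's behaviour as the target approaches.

Calculate dilation slope as well as size. In adult humans doing a cued Stroop task with a fixed wait of about two seconds, larger earned rewards steepen dilation around the target, while pre-target size against a pre-cue baseline shows no effect. Whether slope has that advantage in monkeys is unknown, and size reportedly does reveal anticipation in saccade tasks.

1. Match the pictures for brightness and balance the targets across juice amounts. Otherwise, a response to light could pass for reward expectation.

2. Remove blinks and fixation breaks, align trials to target onset, and average by animal, session and amount. Use averages because the benefit has not been established for single trials.

3. Fit diameter = a + b × time to each average from −700 to +300 ms, and compare b between amounts within each animal. This is the essential addition, because it can expose a late divergence that a size average might miss. If the animal moves its eyes within that window, stop earlier in both conditions, since gaze shifts distort measured diameter.

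4. Calculate mean pre-target size minus mean pre-cue size from the same trials. Having both results shows which measure is informative in your task.

5. Calculate size in the first 50 ms after onset minus the mean of the preceding 500 ms. This also detects reward in the human Stroop task, so any gain from slope may reflect its timing and reference point.

6. Repeat the line fit with 0 ms as the endpoint. If the difference remains, it arose before the target and the longer window can stay. If it requires later samples, confirm target matching before attributing it to preparation.

Report slope and size together for every monkey, and examine both before concluding that juice amount makes no difference.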